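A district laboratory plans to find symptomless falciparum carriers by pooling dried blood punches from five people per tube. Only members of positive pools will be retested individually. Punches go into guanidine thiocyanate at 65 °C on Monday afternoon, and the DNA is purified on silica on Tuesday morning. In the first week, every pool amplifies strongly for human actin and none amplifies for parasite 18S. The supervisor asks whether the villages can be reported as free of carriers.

**1. Does strong actin justify that report?**
No. Overnight lysis under these conditions can improve human DNA recovery while making scarce parasite DNA undetectable.

**2. How should the pools be repeated?**
Lyse fresh punches for one hour at 65 °C and purify at once. Include a blank and a pool containing one weakly positive punch. Trust negatives only if that pool amplifies.

**3. How can staff check this, given the limited evidence?**
They should process at least three weak pools per lysis time, run duplicate reactions and compare parasite Cts. Five extra cycles means roughly thirtyfold less recovered.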